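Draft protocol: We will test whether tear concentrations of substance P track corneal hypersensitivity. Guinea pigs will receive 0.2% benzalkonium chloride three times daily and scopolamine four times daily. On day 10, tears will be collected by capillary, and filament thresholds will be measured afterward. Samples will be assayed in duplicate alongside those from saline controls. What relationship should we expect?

Comments: Filament contact could alter tear composition, but collecting the tears first avoids that.

My concern is calibrating a marker at one early moment in a progressing injury. If the reference response reverses over time, the marker may be matched to the wrong condition.

Expect almost no touch response on day 10, probably because of acute corneal damage. Hypersensitivity emerges by day 21 despite continued dosing. Whatever substance P does, your samples would come from numb eyes, so you could reject a useful marker or wrongly link it to reduced sensation. Revise as follows.

1. Record sensitivity before induction, and arrange veterinary monitoring and humane endpoints for ulcers.
2. Maintain both agents through the numb phase and all sampling.
3. Move tear collection and baseline thresholds to day 21.
4. Confirm that edema and ulcers have largely resolved, dry eye persists, and sensitivity exceeds that of controls. Otherwise, review welfare and retest later.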